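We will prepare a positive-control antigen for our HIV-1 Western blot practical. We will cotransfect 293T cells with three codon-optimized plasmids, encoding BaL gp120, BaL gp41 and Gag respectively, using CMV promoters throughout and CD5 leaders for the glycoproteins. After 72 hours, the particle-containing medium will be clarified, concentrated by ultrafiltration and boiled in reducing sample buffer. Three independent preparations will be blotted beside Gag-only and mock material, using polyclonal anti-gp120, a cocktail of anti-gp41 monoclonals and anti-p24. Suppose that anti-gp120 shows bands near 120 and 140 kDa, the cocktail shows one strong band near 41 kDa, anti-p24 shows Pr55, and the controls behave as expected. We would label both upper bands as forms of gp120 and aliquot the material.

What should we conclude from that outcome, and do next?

A band near 140 kDa on an HIV blot might ordinarily suggest uncleaved or incompletely glycosylated envelope precursor. That cannot be its origin here, because gp120 and gp41 are encoded on separate plasmids and no polypeptide spans both. An SDS-resistant gp41 oligomer can also run in this region, but it should react with the gp41 cocktail and not with anti-gp120. You would be seeing the reverse, with the strong 41 kDa band showing that the cocktail works. A gp120–gp41 complex is similarly hard to sustain, since it would have to survive boiling and reduction while hiding every epitope the cocktail recognizes.

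Cross-reaction of the polyclonal antibody with a concentrated serum or cell protein is a reasonable worry after ultrafiltration, but such a band should also appear in the mock or Gag-only lanes. A gp120 dimer would run much higher. The likeliest explanation is therefore differently glycosylated gp120, since roughly half its mass is carbohydrate and processing can vary when it is overexpressed. The blot does not prove that glycans account for the spacing, but your proposed label does not claim that, and a glycosidase digest would be unlikely to change how you use the material.

Pr55 without mature p24 is expected because no viral protease is supplied, and anti-p24 recognizes the capsid sequence within the precursor. Much of the gp120 is probably free in the medium and retained by the filter, so its presence says little about incorporation into particles, which does not matter for a denatured antigen.

On that outcome across three preparations, you can reasonably conclude that you have a suitable positive control. Label both upper bands as forms of gp120, label the others gp41 and Pr55 Gag, and aliquot the material as planned.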